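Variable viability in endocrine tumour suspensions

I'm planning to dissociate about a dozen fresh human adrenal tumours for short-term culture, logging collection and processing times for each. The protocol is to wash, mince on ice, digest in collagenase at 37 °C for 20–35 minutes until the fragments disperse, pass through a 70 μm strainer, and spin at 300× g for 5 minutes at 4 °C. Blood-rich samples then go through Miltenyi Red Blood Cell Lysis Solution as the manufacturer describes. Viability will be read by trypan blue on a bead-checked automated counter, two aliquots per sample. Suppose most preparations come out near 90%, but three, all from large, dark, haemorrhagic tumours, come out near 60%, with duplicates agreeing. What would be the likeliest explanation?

Let's start with what these three tumours bring to the bench. Large, haemorrhagic adrenal tumours often contain infarcted or necrotic regions, which release dead and fragile cells on digestion. Agreeing duplicates make random counting error unlikely.

We should notice that these are also the samples that get red cell lysis. Could that be the cause? To take us from 90% to 60%, it would have to kill about a third of the living cells. A brief lysis performed as directed usually spares nucleated cells, so we would expect a much smaller loss.

Could leftover red cells or debris be scored as dead? Beads would not reveal that, but such objects would need to make up about a third of all counted events. After lysis, washing and size gating, that is less likely, though a look at the counter images is worthwhile.

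So our likeliest explanation is real cell death already present in the tumours, from haemorrhage, ischaemia and necrosis. We can check this against the pathology reports, confirm from the logs that these three were not unusually delayed, and compare nuclear live/dead staining before and after lysis on the next bloody sample. For culture, we should select firm tissue away from the dark, soft areas.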